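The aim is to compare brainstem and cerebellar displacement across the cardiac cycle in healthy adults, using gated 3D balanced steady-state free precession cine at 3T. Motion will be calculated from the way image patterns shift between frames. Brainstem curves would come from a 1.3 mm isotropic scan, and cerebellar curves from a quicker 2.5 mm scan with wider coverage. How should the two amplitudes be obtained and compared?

The usual approach matches matrix and smoothing, then compares amplitudes, but this leaves a voxel-size effect. Optical flow assumes conserved brightness, so displacement is roughly minus the intensity change divided by the spatial gradient. Other brightness changes therefore count as motion. Tissue and fluid mixing probably explains why 3D q-aMRI gives larger human brain displacements with voxels coarser than about 1.8 mm. The 2.5 mm scan would thus raise the cerebellar curve relative to the brainstem's. Cover both structures at 1.3 mm isotropic, process them identically, and compare those apparent displacement curves.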